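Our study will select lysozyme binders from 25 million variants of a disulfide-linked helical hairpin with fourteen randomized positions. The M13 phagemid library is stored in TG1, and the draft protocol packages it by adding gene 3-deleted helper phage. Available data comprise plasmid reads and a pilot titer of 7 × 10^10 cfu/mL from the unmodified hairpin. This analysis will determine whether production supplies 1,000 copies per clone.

The pilot contained no randomized variants. Superinfected libraries can yield several logs below their parent, possibly through harmful phagemids reinfecting F-positive producers. Because evidence is sparse, we will first superinfect a library aliquot.

Unless that yields well, we will electroporate purified library plasmids into F-negative DH5alpha already harboring helper DNA, collecting at least 75 million transformants. TG1 will serve only for cloning, titering and recovery between rounds. We will calculate copies per clone as library titer × volume / 25 million and sequence the packaged pool to assess losses.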